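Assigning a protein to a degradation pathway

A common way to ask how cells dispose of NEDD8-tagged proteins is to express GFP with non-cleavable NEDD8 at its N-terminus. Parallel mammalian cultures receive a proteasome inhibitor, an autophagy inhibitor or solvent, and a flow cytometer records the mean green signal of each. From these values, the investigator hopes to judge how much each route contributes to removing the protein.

Fluorescence counts only those GFP molecules that have folded and formed a chromophore. When NEDD8 abuts the N-terminus of GFP, mammalian cells make a full-length protein that gives very little light. Faulty folding or maturation is the suspected, though unproven, cause. Comparing raw signals therefore understates stabilization and can conceal the contribution of autophagy altogether.

The remedy is to separate the domains with a linker. Eight residues can suffice to recover fluorescence while leaving the protein short-lived.

Because support for this design is narrow, it must be calibrated in each host. Dark protein and scarce protein look alike, so accumulation is first forced with the ubiquitin E1 inhibitor MLN7243 (10 µM, two to three hours). Matched samples are then analyzed by cytometry and by immunoblotting within the linear range:

Brightness = (treated − untreated mean fluorescence) / (treated − untreated band intensity)

A destabilized GFP known to fluoresce, run on the same membrane, supplies the benchmark. A severalfold deficit calls for another linker or a blot readout. Even with a bright reporter, a cycloheximide chase should establish rapid turnover, and no pathway should be excluded without a blot.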